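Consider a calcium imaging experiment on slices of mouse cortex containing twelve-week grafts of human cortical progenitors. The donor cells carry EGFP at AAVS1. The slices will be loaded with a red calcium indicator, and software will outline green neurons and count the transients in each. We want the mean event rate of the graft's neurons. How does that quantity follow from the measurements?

Only visibly green neurons get outlined. With green fraction f, green-cell rate G and dim-cell rate D, the graft mean is fG + (1 − f)D.

In these grafts, some human neurons show little or no EGFP, as judged from histology without counts. Hence f is below one, and D goes unmeasured.

Finding f requires an independent label. Stain fixed sections for STEM121 (human) and MAP2 (neuronal), select double-positive cells with green hidden, then score native EGFP. Fixed tissue cannot supply D, so report G as the rate of EGFP-positive neurons, alongside f.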